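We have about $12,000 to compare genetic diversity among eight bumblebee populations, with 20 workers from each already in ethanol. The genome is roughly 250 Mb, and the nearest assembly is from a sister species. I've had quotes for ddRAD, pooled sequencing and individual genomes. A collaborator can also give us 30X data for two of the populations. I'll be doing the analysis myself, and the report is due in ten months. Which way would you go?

I'd sequence individual genomes. All 160 bees at 10–15X need 400–600 Gb, which should fit if libraries and sequencing total under about $65 each. Otherwise, drop to 12 per population, which is plenty for diversity.

- Test a few extractions now, then randomize populations across plates.
- Map to the sister species, mask repeats and check that mapping rates are comparable.
- Keep one worker per colony after a kinship screen, since sisters depress diversity.
- Estimate π and heterozygosity in ANGSD, allowing four months for analysis.
- Downsample your collaborator's data to match, and resequence a few of those bees to expose batch effects.

ddRAD wins if genome libraries prove unaffordable, though it needs intact DNA and tends to underestimate diversity. Pooling is cheapest if allele frequencies suffice, but hides sisters and inbreeding.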